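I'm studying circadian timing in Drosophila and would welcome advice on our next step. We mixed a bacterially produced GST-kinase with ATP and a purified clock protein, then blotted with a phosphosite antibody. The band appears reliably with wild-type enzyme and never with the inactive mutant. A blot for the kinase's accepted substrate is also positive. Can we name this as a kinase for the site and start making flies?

A GST-kinase preparation can phosphorylate a site that the free kinase leaves alone, yet look normal on its accepted substrate. Inactivating the kinase removes both kinds of activity, so your blots cannot yet assign this site. The evidence for such effects is narrow, but checking costs far less than making flies.

Digest half your stock to release GST, remove the tag and protease, and verify intact kinase on a stained gel. Handle the other half identically without protease, and add a small-tag version. Test all three against both proteins with matched molarities and incubation times. Keep the reactions and blots in their linear ranges, with all forms on one membrane per antibody.

For each form, divide the background-subtracted clock protein signal by the accepted substrate signal. Because the antibodies differ, use this ratio only to compare forms. A steady ratio supports direct phosphorylation in vitro, leaving the flies to test its biological role. Losing only the clock protein band indicates dependence on the tagged preparation. Losing both suggests enzyme damage, so repeat the digestion.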